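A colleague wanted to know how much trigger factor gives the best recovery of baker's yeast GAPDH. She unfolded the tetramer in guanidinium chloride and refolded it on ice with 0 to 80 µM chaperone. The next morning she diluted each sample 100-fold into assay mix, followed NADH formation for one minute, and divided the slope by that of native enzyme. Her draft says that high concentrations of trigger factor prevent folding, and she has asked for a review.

The conclusion does not yet follow, because the recordings are too short. Subunits held by trigger factor can be nearly folded, yet stay inactive until they assemble. Her highest sample carries 0.8 µM chaperone into the cuvette, where rebinding can compete with assembly. Activity then emerges after a lag that lengthens with chaperone concentration. A one-minute slope misses the most enzyme in exactly the samples she calls inhibited.

She should repeat the assays as follows.

1. Run the 80 µM sample first, reading every 10–15 seconds until the slope stops rising. Allow 30–60 minutes as a first guess, since the lag can exceed ten minutes.
2. Record the series for that long, starting immediately after mixing. Use identical enzyme concentrations and dilutions, with enough substrate to outlast the lag. Include a blank and an equal amount of native enzyme.
3. Move a window along each trace, wide enough to smooth the noise, and fit that trace's steepest sustained linear segment.
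4. Calculate yield (%) = 100 × (steepest sample slope − blank slope)/(steepest native slope − blank slope).
5. Report the lag separately, as the time at which the fitted line crosses the starting absorbance.
6. Extend any run that is still accelerating. If substrate depletion or product buildup intervenes, call the yield a lower bound.

She should also confirm that the lag grows with chaperone and shrinks with more enzyme at a fixed chaperone ratio. Activation should be much faster than refolding from denaturant, or the late slopes may include new folding in the cuvette. Protease resistance can test whether the bound subunits are nearly native.

The revised yields will include subunits that were ready to assemble. A decline may remain at large chaperone excess, and she should report it, since delayed assembly is not known to explain the whole effect.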